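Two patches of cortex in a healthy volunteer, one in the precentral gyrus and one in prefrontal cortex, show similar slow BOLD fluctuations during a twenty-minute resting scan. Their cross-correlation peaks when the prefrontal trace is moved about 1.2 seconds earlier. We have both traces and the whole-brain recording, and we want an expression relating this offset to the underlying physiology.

Model each patch as y(t) = (h ∗ s)(t − a), with trigger s, arrival time a, and local response h contributing delay d. Then lag ≈ Δa + Δd. Since arterial Δa reaches only about 0.5 seconds, Δd most likely dominates, contrary to a pure transit reading.

Setting Δa = 0 still leaves Δd. Network activity also passes through h, so subtracting the global signal leaves delays behind.

Empirical support is mixed. Check by stimulating visual cortex synchronously and correlating its evoked and resting lag maps, for which this model predicts agreement.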